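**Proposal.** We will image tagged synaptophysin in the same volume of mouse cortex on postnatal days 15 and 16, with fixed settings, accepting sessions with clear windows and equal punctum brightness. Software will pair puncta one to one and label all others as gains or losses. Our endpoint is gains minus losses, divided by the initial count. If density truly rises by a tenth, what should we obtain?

**Review.** I paused at the labelling of everything unpaired as an event, since such rules turn misidentified old objects into new ones. In genome analysis, for instance, unusually sized fragments near existing Alu repeats get reported as new insertions.

Your puncta are vulnerable too. At this age even large ones move, split and merge within minutes, so daily matching inflates turnover, and following individuals takes rapid movies.

To bias your endpoint, however, mismatching would have to add unequally to gains and losses. Each missed pairing adds exactly one to both. Whatever the software pairs, gains minus losses equals the second count minus the first.

You should therefore obtain an increase of about 10%. Your endpoint is net density change, which daily stacks measure properly. Run the analysis as proposed and report that value for each field.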